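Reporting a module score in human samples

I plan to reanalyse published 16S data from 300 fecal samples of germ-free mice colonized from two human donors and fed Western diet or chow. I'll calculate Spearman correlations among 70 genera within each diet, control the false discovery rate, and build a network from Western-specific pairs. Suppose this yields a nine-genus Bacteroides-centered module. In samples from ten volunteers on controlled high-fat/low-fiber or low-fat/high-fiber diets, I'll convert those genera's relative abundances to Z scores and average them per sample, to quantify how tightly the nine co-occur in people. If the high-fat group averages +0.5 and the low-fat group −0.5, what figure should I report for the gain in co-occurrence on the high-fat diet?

Let's start with what moves this score. For each genus, we subtract its mean abundance and divide by its standard deviation, then average the nine values within a sample. The score rises whenever those genera are more abundant than usual. Co-occurrence, as we defined it in the mice, is how genera rise and fall together across samples, and that relationship never enters a group's mean score.

Now let's imagine there is no co-occurrence at all. Each genus varies independently within each diet, but averages one standard deviation higher on high fat. We get exactly +0.5 and −0.5. Alternatively, let the nine track each other perfectly on high fat and independently on low fat, with unchanged mean abundances. Both groups then average zero, despite the largest possible gain in correlation. Tighter correlation widens the spread of the scores without shifting their mean, so abundance accounts for the entire difference we would see.

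We might also ask whether the mouse network simply selected genera that thrive on Western diet. Correlating within each diet prevents the diet shift itself from creating edges, although better detection of abundant genera and differences between the two donors could still generate them. That affects how much we trust the module, but even a flawless module would leave this score measuring abundance.

So we have no figure to report for a gain in co-occurrence. We can report that the nine genera's mean standardised relative abundance is 1.0 Z-score unit higher on the high-fat diet, ideally showing each genus alongside it. To test co-occurrence, we would compare the 36 pairwise correlations within each human diet group, using a method suited to compositional data and accounting for repeated samples from each person. With only ten volunteers, that estimate would be very imprecise, and a convincing claim would probably need a larger cohort.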